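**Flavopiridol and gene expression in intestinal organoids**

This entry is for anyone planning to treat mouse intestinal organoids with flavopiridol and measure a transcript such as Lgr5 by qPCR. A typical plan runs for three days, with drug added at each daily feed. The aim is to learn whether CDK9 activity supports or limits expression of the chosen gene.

Collect RNA and protein within the first few hours of treatment as well as on the last day. A late sample alone can point the wrong way. In whole zebrafish larvae, polymerase II Ser2 phosphorylation recovers within three days in 3 µM flavopiridol despite daily renewal, and an initial drop in gata4 becomes a rise. Whether organoids follow suit has to be checked in your culture.

1. **Plate drug and vehicle wells for each collection.** Organoids change as they mature, so controls must be the same age.
2. **Take the first set at roughly two to four hours.** This is the step that matters most. Do not leave it overnight, because in colon cancer cells given seliciclib, MCL1 mRNA has already rebounded within a day.
3. **Blot both sets for phospho-Ser2.** Feeding fresh drug does not demonstrate suppression. Add total polymerase II if you can, to see whether the amount of polymerase has shifted.
4. **Run qPCR on both sets, however convincing the blots look.** The MCL1 rebound happens while phosphorylation is still low.
5. **Validate the reference RNA.** Inhibition can deplete housekeeping messages and distort every normalised value.
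6. **Compare the collections.** With no fall in phosphorylation, find an effective dose first. With equally low phosphorylation and a sustained RNA change, use the last day's result. If phosphorylation returns, or the RNA change fades, inverts or only develops late, record an effect of prolonged exposure. Give no cause, since this comparison does not identify one.
7. **Resolve conflicts by trying the earliest inhibited sample first.** It has had the least time to rebound, which makes it a reasoned starting point, though untested here.
8. **Test that direction genetically.** Flavopiridol acts on several kinases. Quantify CDK9 protein after knockdown, and if depletion is weak and the transcript unchanged, strengthen the knockdown and repeat.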